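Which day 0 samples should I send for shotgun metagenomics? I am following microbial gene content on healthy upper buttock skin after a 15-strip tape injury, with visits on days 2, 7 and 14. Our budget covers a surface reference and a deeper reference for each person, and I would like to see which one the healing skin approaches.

The usual choice is to swab the fresh wound, but 15 strips leave almost no bacterial DNA. Shotgun reads would be largely human or contaminant, exaggerating later distances from baseline.

Take the deep reference at about 10 strips and the surface reference from a separate intact patch, both on one buttock. On the other, make three 15-strip wounds and sample one per visit.

Not every lab sees the same cutoff, so test 0, 5, 10 and 15 strips against blanks by 16S qPCR, and confirm that your chosen depth yields a usable library.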